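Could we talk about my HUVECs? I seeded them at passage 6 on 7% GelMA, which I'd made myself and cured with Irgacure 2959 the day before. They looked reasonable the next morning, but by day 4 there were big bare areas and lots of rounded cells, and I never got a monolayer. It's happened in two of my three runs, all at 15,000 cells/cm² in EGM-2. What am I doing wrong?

My best bet is an inconsistent cure, leaving a weak surface that cells attach to but then degrade or pull away from. Your seeding density is also low for a monolayer on GelMA, so you have little margin. I'd work through these in order.

1. The surface may be undercured. Oxygen inhibits crosslinking, and Irgacure 2959 absorbs weakly at 365 nm and essentially not at 405 nm. Dissolve it fully at 0.5% in PBS at 60 to 70°C, add GelMA at about 40°C, and cure under a hydrophobic coverslip. Start around 10 mW/cm² at 365 nm for two to three minutes. Keep the time before curing fixed, since cooling changes the final stiffness.
2. Leftover reagents may be harming the cells. Wash gels three times in warm PBS and soak overnight in medium. Homemade GelMA also needs five to seven days of dialysis at 40°C, so check whether the failed runs shared a batch.
3. The cells may be too sparse or tired. Seed 40,000 to 50,000/cm², ideally at passage 3 or 4, and feed with fresh EGM-2 the next morning and every other day. Pipette down the wall and never let the surface dry.
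4. Adhesion may be marginal. Coating with 10 to 20 µg/mL fibronectin for an hour at 37°C usually helps.

To tell these apart, seed one suspension at the higher density onto your usual gels, covered and washed gels with and without fibronectin, and two gelatin-coated plastic wells. Feed one plastic well with medium incubated overnight with an unwashed gel. If only that plastic well suffers, something is leaching. If both do, thaw fresh cells and test for mycoplasma. If both thrive and the covered gels beat your usual ones, it was probably the cure.

Keep a cell-free gel at 37°C too. If it slumps despite a thorough cure, check your degree of methacrylation, and use 10% or commercial GelMA meanwhile.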